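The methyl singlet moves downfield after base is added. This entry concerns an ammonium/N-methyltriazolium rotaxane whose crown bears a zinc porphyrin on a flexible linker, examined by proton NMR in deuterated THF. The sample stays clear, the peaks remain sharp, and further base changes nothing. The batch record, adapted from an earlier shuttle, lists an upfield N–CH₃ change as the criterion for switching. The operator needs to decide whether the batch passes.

The criterion is wrong for this compound. With a flexibly attached porphyrin, a downfield change near 0.6 ppm is expected. The upfield rule belongs to porphyrin-free crowns.

The probable cause is a compact fold in the protonated dication, which places the porphyrin beside the vacant triazolium. The methyl therefore starts out unusually shielded. Arrival of the crown loosens the fold and removes more shielding than it supplies.

To decide on the batch, subtract the protonated shifts from the deprotonated shifts. Look for about +1.5 ppm at the triazolium C–H, +0.7 ppm at the CH₂ next to it, and −1.2 ppm at the CH₂ groups on either side of the ammonium. If all three agree, accept that switching occurred, stop adding base and correct the record. If they disagree, recheck the assignments and the extent of deprotonation.

Do not set a tight tolerance on the methyl value, because it comes from a narrow family of compounds and the mechanism is unproven. If doubt remains, confirm that a porphyrin-free analogue moves upfield.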